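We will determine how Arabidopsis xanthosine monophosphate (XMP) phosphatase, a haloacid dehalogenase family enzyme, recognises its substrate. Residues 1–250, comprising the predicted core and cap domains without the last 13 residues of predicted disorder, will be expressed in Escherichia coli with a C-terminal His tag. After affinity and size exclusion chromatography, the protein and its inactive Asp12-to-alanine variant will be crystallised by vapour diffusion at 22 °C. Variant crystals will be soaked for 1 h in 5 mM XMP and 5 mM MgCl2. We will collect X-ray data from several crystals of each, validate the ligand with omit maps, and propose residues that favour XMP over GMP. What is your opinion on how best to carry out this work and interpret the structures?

My first concern is whether trimming removes something catalytic. The family's catalytic motifs lie in the core, and specificity usually comes from the cap. Both are retained, so a disordered 13-residue tail is unlikely to matter.

Could the soak run short? A crystal 100 µm across holds roughly 20 pmol of sites, against 10 nmol of XMP in a 2 µL drop, a 500-fold excess. Diffusion should take minutes, and 5 mM gives about 90% occupancy even with a dissociation constant of 0.5 mM. Exhausting the drop within an hour would need roughly 0.1 turnovers per second, far above what I expect without the presumed nucleophile, Asp12.

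That aspartate also normally coordinates magnesium, so the metal could be absent or the phosphate displaced. This limits catalytic interpretation much more than base recognition.

I would proceed as planned, keeping XMP and magnesium in the cryoprotectant and expecting an interpretable complex. I would compare cap positions with the wild type, co-crystallising if density is weak. Contacts at O2 and N3 matter most, because XMP has a 2-oxo group and is largely deprotonated at N3 at neutral pH, whereas GMP presents a 2-amino donor. Those residues remain specificity candidates until mutant kinetics with both nucleotides confirm them.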